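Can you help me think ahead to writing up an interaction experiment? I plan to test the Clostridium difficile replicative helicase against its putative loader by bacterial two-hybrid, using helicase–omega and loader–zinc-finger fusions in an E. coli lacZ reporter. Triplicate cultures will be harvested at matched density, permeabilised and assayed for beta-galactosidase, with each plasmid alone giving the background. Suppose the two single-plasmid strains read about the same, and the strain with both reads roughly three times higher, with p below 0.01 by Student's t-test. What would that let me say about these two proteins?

Let's draw what has to happen for the signal to rise. The zinc finger holds the loader upstream of a weak promoter, and omega attaches the helicase to RNA polymerase. If helicase and loader associate, polymerase is recruited and we get more beta-galactosidase. Matching density and seeing similar backgrounds make growth differences a poor explanation for a threefold rise.

Now we can ask whether the fusions could do this without that association. If either activated the promoter alone, we would expect its single-plasmid strain to stand above the other, and it doesn't. What remains is something requiring both, such as the loader sticking to omega or the helicase sticking to the zinc finger. That would need to be strong enough to triple expression. These domains are used because they generally behave as passive partners, and we have no particular reason to expect otherwise here. Pairing each fusion with the opposite unfused domain would tighten the point, but this is a much less likely explanation than binding between a helicase and its predicted loader.

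Could an E. coli protein bridge them? The host has its own helicase and loader, so we can imagine it. However, the bridge would have to bind both foreign proteins at once, across a large evolutionary distance, and hold them productively at the promoter. That is possible but unlikely, and it affects only how firmly we say the contact is direct.

So we can write that the C. difficile helicase and its putative loader interact in a bacterial two-hybrid assay, giving roughly threefold activation over the single-plasmid controls (p below 0.01). This supports the proposed loader assignment and is most simply explained by direct binding. The fold change is not an affinity, and showing that the protein actually loads the helicase onto DNA would take a functional assay with purified components.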